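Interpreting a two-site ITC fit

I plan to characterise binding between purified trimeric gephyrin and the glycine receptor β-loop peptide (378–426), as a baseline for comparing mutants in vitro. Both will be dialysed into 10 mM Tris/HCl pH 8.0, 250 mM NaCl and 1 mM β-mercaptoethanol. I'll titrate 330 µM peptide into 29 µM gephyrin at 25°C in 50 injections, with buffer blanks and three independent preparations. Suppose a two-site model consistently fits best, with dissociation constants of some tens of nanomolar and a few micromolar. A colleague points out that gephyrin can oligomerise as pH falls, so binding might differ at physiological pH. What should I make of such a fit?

If this baseline later proved misleading despite clean blanks and agreeing preparations, I would look for something every run shared. The buffer is one candidate. Gephyrin might assemble differently at cytosolic pH, around 7.2, and titrations at pH 8.0 would never show that. But to undermine my comparison, the pH change would have to alter how the mutants rank against wild type, or higher oligomers would have to be forming in my cell. Assembly favoured by lower pH is least likely to interfere at pH 8.0 in 250 mM salt, where I am working with isolated trimer. Absolute affinities could shift in a neuron, but I am not claiming to measure those.

The other shared feature is the protein itself. A reproducible fraction of damaged or aggregated gephyrin could bind weakly and mimic a second site. It would have to be a substantial fraction to produce a distinct phase, so it should be evident on a gel or size-exclusion trace. Meanwhile, a trimer offers several binding sites whose environments or interactions can differ, so two phases are physically reasonable. The roughly hundredfold separation should be resolvable with 50 injections. Taking 29 µM as the subunit concentration, the weak site is well within the measurable range, while the tight site gives a steep transition and a less precise constant.

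I would therefore accept the fit as showing high-affinity and low-affinity binding of the β-loop to trimeric gephyrin under these conditions, and use it as my baseline. I would report both apparent dissociation constants, stoichiometries and enthalpies with the buffer and temperature, without claiming that the fit distinguishes separate site classes from negative cooperativity. The mutants should be run identically. My colleague's point matters if I later extrapolate to cells, but it gives me no reason to change this experiment.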